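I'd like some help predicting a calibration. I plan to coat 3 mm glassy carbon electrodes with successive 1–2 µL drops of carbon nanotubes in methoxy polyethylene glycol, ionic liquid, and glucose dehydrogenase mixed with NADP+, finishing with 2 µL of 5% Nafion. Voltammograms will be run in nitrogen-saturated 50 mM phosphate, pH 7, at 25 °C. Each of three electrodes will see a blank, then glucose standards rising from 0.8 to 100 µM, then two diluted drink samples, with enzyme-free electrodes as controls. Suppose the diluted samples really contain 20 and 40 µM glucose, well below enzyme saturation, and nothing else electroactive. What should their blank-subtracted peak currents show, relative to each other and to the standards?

Your current comes from reoxidising the NADPH made by the enzyme, so well below saturation it should rise in proportion to glucose. Removing oxygen does no harm, because this dehydrogenase doesn't use it.

The main thing I'd consider is that all your NADP+ is in the film and the samples come last, so leaching or fouling could make them read low against earlier standards. However, oxidation at the electrode regenerates the cofactor, and your Nafion cap, roughly several micrometres thick and negatively charged, should slow its escape. Modest drift would affect two consecutive samples almost equally, and sensitivity would have to halve between them to erase their difference. Carryover from the 100 µM standard could push the first sample up, but the film holds very little liquid and glucose washes out readily. A rinse and blank, plus a repeated 40 µM standard at the end, would check both effects.

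Expect the 40 µM sample to give about twice the blank-subtracted peak current of the 20 µM sample. Each should fall on that electrode's calibration line at its own concentration, at roughly 40% and 20% of the 100 µM response if linearity holds that far. Enzyme-free electrodes should show essentially no glucose response.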